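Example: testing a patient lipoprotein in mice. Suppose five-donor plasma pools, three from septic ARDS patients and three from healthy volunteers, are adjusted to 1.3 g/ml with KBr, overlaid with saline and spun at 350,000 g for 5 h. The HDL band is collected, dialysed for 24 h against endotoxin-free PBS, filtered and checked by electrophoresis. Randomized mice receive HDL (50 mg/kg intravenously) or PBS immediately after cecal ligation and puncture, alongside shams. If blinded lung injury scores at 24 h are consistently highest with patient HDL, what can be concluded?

I picture an HDL particle leaving a septic patient, probably enriched in serum amyloid A and depleted of apoA-I. It spends five hours floating through concentrated KBr, a day in dialysis, and then passes through a filter into a mouse. Is it still the particle of interest? Salt and centrifugation strip some loosely bound proteins, and waiting permits some oxidation. But its lipids and major apolipoproteins largely remain, dialysis removes the bromide, and healthy HDL takes the same journey. With ordinary cold handling, I doubt processing would create a consistent difference between the pools.

Could cytokines travel with it? Dialysis wouldn't reliably remove them, and electrophoresis wouldn't detect traces. However, free proteins stay in the dense lower region while HDL floats. A mouse receives about 1.25 mg of HDL, roughly the yield from a few millilitres of plasma. With cytokines at around a nanogram per millilitre and even a few percent carryover, I roughly estimate a tenth of a nanogram injected. That single, rapidly cleared dose is small beside the mouse's own sustained production after cecal puncture.

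Endotoxin could stay aboard more readily because HDL binds it. Still, I'd roughly expect nanograms at most, largely neutralised by that binding, in an animal whose punctured bowel supplies bacterial products for hours. That is unlikely to account for the difference, although bound cargo is part of what is being tested.

I would conclude that HDL isolated from these septic ARDS patients aggravates lung injury in septic mice, relative to both healthy HDL and PBS. Exceeding PBS indicates added harm beyond a simple loss of protection, and cytokine carryover is an unlikely explanation. The experiment doesn't identify the responsible component, show that this HDL injures healthy lungs, or establish that it causes ARDS in patients.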